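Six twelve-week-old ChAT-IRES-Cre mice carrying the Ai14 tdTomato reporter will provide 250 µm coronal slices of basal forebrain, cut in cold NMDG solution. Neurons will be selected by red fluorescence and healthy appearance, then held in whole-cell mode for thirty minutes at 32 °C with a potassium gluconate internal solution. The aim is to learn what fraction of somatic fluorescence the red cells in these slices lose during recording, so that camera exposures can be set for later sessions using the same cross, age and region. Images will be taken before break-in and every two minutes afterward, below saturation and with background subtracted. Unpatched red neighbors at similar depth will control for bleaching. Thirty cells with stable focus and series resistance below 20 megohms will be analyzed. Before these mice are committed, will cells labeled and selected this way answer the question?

Ai14 marks any cell that has ever expressed enough Cre to remove its stop cassette, so a red neuron at twelve weeks is not guaranteed to be cholinergic now. That would matter for a claim about cholinergic physiology. Here, however, the population of interest is the red cells themselves, and later sessions will use the same cross, age and region. Any neurons labeled by transient developmental expression belong in both samples. Choosing healthy cells is appropriate too, since those are the ones that will be patched later.

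Soluble tdTomato can diffuse into the pipette, and a protein of about 54 kilodaltons should leave gradually enough for images every two minutes to trace the decline. Could the soma dim without losing protein? Illumination bleaches it, but unpatched neighbors at similar depth receive similar light and will reveal that contribution, along with lamp drift or general deterioration of the slice. A soma slipping out of the focal plane would also dim, which the requirement for stable focus addresses. Avoiding saturation prevents a clipped baseline from hiding early loss, while background subtraction keeps the glow of surrounding processes from shrinking the apparent fraction.

The neighbors cannot control for effects of the internal solution. However, tdTomato is insensitive to modest pH changes near neutrality, and ordinary potassium gluconate solution should not appreciably quench it. Slight swelling could lower brightness per pixel, but it would do so in later recordings as well, and the exposures must accommodate that dimming whatever its cause.

Exchange with the pipette depends on access and cell size, so the loss will vary. The series resistance limit narrows that variation, and comparing each cell with its own baseline accounts for differences in starting brightness. Thirty cells from six mice should describe the typical loss and its spread well enough to choose camera settings.

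The size of the loss cannot be predicted closely, but there is good reason for confidence that these cells will measure it. The mice can be committed to the experiment as designed.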